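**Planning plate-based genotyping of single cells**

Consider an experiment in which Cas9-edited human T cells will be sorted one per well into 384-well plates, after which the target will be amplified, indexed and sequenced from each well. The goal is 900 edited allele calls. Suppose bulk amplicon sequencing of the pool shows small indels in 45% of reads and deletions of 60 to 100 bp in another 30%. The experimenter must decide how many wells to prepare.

Most people would first take the total bulk rate, 75%, and calculate 900 / (2 × 0.75), or 600 successfully genotyped wells. This assumes that the two assays report each kind of allele equally, which can fail when long deletions are common. On the Tapestri droplet platform, a PDCD1 site rich in such deletions in primary human T cells shows substantially less editing than it does in bulk, with deletions greater than about 40 bp more sparsely represented. Whether plate workflows share the effect is not established, so the experimenter should check the workflow at hand.

First, make a provisional estimate from the fraction of all bulk reads bearing small indels. Here it gives 900 / (2 × 0.45), or 1,000 genotyped wells. The estimate has not been calibrated, and because it counts no long deletions it may call for surplus plates.

Second, process a single edited pool by both bulk sequencing and a small replicated plate run, using the primers and variant caller intended for the full experiment.

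Third, draw an indel-length histogram from each assay for every target. Express the bars as fractions of all alleles. Scaling to edited alleles alone would make small indels seem more abundant whenever long deletions were scarce.

Fourth, locate any difference. A target is affected when the single-cell shortfall lies only among long deletions and exceeds the spread between replicates. Extra plates then supply more edited calls, but the difference in rates remains. If the long deletions themselves must be counted, a redesigned amplicon is the first thing to try, followed by a fresh comparison to learn whether it works.

Finally, replace the provisional estimate. When the histograms agree, prepare enough plates for 600 genotyped wells. When the target is affected, prepare enough for 900 / (2p), where p is the edited-allele fraction from the pilot plates.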